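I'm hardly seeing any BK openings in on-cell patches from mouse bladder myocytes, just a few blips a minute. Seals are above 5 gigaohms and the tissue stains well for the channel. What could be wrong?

Probably nothing is wrong. At resting voltage and around 100 nM calcium, BK open probability is tiny, so a few blips a minute is what you'd expect from a healthy cell unless you are already depolarizing strongly.

The quickest check is to take the patch to +60 to +80 mV, then excise it inside-out into about 10 µM free calcium and hold at +40 mV. With 140 mM potassium on both sides, you should see vigorous openings of roughly 8 to 10 pA, often from several channels. Block by 1 µM paxilline confirms BK.

These are the possibilities, likeliest first:

- The patch isn't depolarized enough. On-cell, its potential is the resting potential minus the pipette potential, so a pipette at -40 mV on a cell resting at -45 mV only reaches -5 mV. A 140 mM potassium bath brings the cell near zero, so a pipette at -60 mV gives +60 mV. Keep bath calcium low to limit contraction.
- The openings are too small to see. With high potassium in the pipette, current reverses near a patch potential of zero, so work at least 30 mV away from there. Filter at 2 kHz or above to catch brief events.
- Local calcium is very low. Long storage in calcium-free solution depletes stores and stops the sparks that drive BK. For spontaneous activity, let cells recover for 20 to 30 minutes in saline with 1.8 mM calcium and record warm.
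- You have a vesicle or few channels in the patch. Suspect this only if excised patches stay quiet in high calcium. Passing the tip briefly through air can open a vesicle. If several remain silent, check for paxilline-sensitive whole-cell current and shorten the digestion if it's missing, since staining doesn't prove functional surface channels.

For routine recordings, choose a voltage giving an NPo of around 0.05 to 0.2 and collect two to three minutes per condition. Finish by excising into high calcium to estimate the channel count.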